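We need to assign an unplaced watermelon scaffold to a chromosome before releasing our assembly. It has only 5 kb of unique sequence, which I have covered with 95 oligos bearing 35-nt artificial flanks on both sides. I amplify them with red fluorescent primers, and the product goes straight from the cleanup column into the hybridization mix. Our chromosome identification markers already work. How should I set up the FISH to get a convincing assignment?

Your probe goes in double-stranded, so it offers four flank sequences, and two secondaries would miss half of them. Placing such a small target depends on that signal. Order both flanks and both reverse complements as 33-mers, omitting the 2 nt bordering the insert, with your red dye on each end. Although they can pair up, expect a net gain. Denature about 1 µL of their 10 µM premix with 1 µL of probe in 18–20 µL of mix, and hybridize overnight at 37°C. Confirm spots on both homologues before assigning the scaffold.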